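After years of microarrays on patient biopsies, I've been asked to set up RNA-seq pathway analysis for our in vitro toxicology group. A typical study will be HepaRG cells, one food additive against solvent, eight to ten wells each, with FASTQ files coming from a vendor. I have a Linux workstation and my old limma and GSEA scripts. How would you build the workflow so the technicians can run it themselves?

I'd use nf-core/rnaseq to get counts, followed by one fixed R report using limma-voom and camera. Technicians fill in a sample sheet (file names, treatment, plate, batch) and run one command, and much of your limma code carries over.

Run the pipeline in Docker with pinned versions and a fixed GENCODE reference. Salmon alone is comfortable with 32 GB of RAM, while 64 GB is safer if you want STAR alignments. Ask the vendor for stranded poly(A) libraries at 20 to 30 million read pairs. In a Quarto report, import with tximport using lengthScaledTPM, then apply filterByExpr, TMM and voom, with batch in the design. Test Hallmark and Reactome sets of 15 to 500 genes at FDR 0.05.

I wouldn't carry over phenotype-permutation GSEA unchanged. Replicate wells are usually much tighter than biopsies, which lets signal-to-noise scores grow with read count, so a few abundant responders can dominate the weighted score and make unrelated sets significant, even with ten wells each. Check your first datasets for edgeR dispersions well below 0.1 and a score spread that keeps widening beyond a few tens of reads. Camera with use.ranks=TRUE resists that bias. Preranked fgsea with gseaParam=0 also uses only ranks and is handy for familiar plots, though its p-values tend to be optimistic because it ignores correlation between genes.

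Wells from one differentiation only describe that culture, so spread them over at least three independent differentiations if possible, with both treatments in each. Sum wells within each differentiation and treatment when you want conclusions that hold across cultures. Randomize plate positions, match the solvent exactly (DMSO itself affects HepaRG CYP expression), and keep viability above roughly 80 to 90 percent. If the group needs potency estimates, use six to eight concentrations in triplicate and BMDExpress instead.

Have the script stop with a plain message on sample sheet errors or confounded batches, and put mapping rates and PCA first in the report, followed by gene-level fold changes for each pathway hit. Before handing over, have a technician run rifampicin, which should induce CYP3A4, and a solvent-versus-solvent comparison, which should find essentially nothing.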